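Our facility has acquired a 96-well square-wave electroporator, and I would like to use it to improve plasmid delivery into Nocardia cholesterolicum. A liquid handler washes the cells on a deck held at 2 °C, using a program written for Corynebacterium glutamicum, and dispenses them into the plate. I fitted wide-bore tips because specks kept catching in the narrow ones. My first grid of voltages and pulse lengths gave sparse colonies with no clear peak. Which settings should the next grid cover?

Use the next plate to compare wash temperatures. The specks suggest that your cells are aggregating, which cold washing can provoke in this species. Clumps probably hinder DNA access and uniform exposure whatever the waveform, and wider tips simply deliver them into the wells.

Process half of an unchilled culture with the deck and solutions at room temperature, and half with your present program. Inspect both microscopically. Equalize their final densities, cool them for the same short time, and dispense into alternating wells. Apply one pulse setting that has already produced colonies, with equal DNA throughout except in no-DNA control wells.

Score each well as colonies divided by the product of DNA mass in micrograms and fraction plated, and verify transformants by PCR. Survival readings can mislead because each aggregate grows as one colony. Repeat with separately grown cultures, since replicate wells share one preparation and the evidence for warmer washing is still thin.

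If dispersion and yield improve, switch off cooling during washes, chill only the finished cells, and then rerun your grid.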